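Having deleted every listed contaminant from a deep-rock DNA survey, an ecologist might reasonably believe the data clean. But the lists derive mainly from work on bacteria, and contaminating archaea slip through looking like inhabitants. Catching many targets of one type gives no measure of how well a method catches another.

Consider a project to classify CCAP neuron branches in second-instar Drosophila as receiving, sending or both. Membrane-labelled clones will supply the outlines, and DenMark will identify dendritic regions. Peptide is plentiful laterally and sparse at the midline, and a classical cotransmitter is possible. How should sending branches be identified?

Sending, like contamination, has two types to catch. If the usual marker, syt::GFP, serves as the list, dense-core peptide vesicles are its bacteria and clear synaptic vesicles its archaea. The ecologist gains false residents, whereas the anatomist loses real outputs, and "both" becomes "receiving".

A CCAP branch rich in DenMark and poor in syt::GFP may still form clear-vesicle synapses, probably because the marker associates chiefly with peptide vesicles. Strong lateral signal cannot certify a blank midline. Use nsyb::GFP as well, and compare each reporter with peptide immunostaining. Provisionally assign "both" to arbors where DenMark and nsyb::GFP coincide, even without peptide or syt::GFP, but disregard continuous label along primary neurites, which probably reflects transport. Resolve disputed branches in serial electron micrographs, requiring a clear-vesicle cluster or dense bar across from a postsynaptic thickening.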